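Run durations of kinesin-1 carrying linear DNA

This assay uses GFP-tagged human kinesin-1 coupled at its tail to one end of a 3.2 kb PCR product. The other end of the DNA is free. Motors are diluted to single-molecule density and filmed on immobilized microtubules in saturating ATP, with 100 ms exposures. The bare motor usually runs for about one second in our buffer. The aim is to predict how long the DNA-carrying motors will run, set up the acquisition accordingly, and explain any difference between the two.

1. Plan for a mean near 1.5 seconds. Drag is far below a piconewton, but that does not guarantee unchanged runs. The DNA diffuses roughly ten times more slowly than the motor, so a detached motor lingers and can probably rebind. The time to diffuse a distance x is about x²/(2D), with D the diffusion coefficient. This is under a millisecond for tens of nanometers, so the camera joins the runs together. The expected increase rests on limited evidence and may vary with salt, motor and cargo.

2. Leave room for a doubled mean. Use long microtubules, long movies and gentle illumination, because losing the longest runs would conceal the increase.

3. Put a red dye on the DNA and score two-color and green-only runs separately. Never skip this step. Most motors may have no DNA, so a pooled mean can look unchanged. The green-only motors provide the internal control.

4. Apply one minimum duration to both groups, so that missed short events do not bias the comparison. For exponential data, estimate τ as the mean minus that minimum. Bootstrap τ_cargo/τ_bare to obtain its uncertainty.

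5. Calculate p = 1 − τ_bare/τ_cargo. This is the probability that DNA converts an escape into an unseen rebinding, assuming brief gaps and an unchanged intrinsic detachment rate. A ratio of 1.5 needs a p of only one third. Merged runs are still exponential, so the fit's shape cannot rule them out.

6. Verify that velocity is unchanged and that DNA alone does not bind microtubules, since slower stepping or sticky cargo could also prolong events. Test the inferred mechanism with shorter DNA or higher salt, which should reduce the ratio.

7. Report both durations, especially when supplying a zero-load reference. Do not transfer the factor to anchored DNA under tension, where recoil reveals detachments as backward slips unless they are too small to detect.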